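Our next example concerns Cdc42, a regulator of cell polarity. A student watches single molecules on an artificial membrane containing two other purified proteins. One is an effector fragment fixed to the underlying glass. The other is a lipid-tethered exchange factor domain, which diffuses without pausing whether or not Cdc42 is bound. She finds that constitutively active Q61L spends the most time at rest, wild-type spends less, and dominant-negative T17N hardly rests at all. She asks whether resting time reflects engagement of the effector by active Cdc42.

It does, and we can see why by asking which partners stand still. An inactive mutant can rest more than an active one when it clings to an activator that is itself often trapped. That is the likely explanation for heavy trapping of KRAS S17N in EGF-stimulated cells, where SOS1 can be trapped about twice as much as BRAF. Not every laboratory finds this, so in cells you should track the activator yourself.

Our student already knows that her activator keeps moving, even with Cdc42 attached. Write the expected trapping as Σ pᵢfᵢ, the share of time in each state multiplied by that state's trapped fraction, summed over states. T17N may spend most of its time on the exchange factor, but that share is multiplied by almost zero. Only the effector-bound state contributes much.

She can therefore proceed normally. She divides resting time by tracked time, compares it with a membrane lacking effector, and reads the excess as effector engagement. T17N serves perfectly well as her negative control.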